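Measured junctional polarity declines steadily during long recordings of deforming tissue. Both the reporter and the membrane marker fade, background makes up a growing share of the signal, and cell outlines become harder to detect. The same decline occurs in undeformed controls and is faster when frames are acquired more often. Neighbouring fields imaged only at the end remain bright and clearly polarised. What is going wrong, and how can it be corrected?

This is photobleaching, possibly with some phototoxicity, since the decline follows exposure and spares unimaged fields. As signal fades, background pulls the intensity ratio towards one and poor outlines blur it further.

- Cut the light dose first, starting with half the power, a third as many frames and only the essential planes.
- Recover signal with a more sensitive detector, binning or a more photostable fluorophore.
- Subtract background in each frame and channel before calculating ratios. Dividing by the membrane marker is unreliable because the two bleach at different rates.
- Reanalyse existing movies only up to where segmentation fails, as bleach correction cannot restore lost signal.

The settings are safe when an undeformed control ends as polarised as its unimaged neighbours. Failing that, image a fresh field at each time point.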